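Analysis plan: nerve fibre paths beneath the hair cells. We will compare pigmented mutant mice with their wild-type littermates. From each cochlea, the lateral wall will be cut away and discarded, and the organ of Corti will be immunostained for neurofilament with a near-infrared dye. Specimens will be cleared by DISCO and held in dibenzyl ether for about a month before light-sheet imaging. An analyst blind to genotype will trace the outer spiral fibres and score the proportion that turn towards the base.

Storage was reviewed because immunostained cochleae from pigmented mice nearly always acquire false far-red and near-infrared signal in the stria vascularis when their time in dibenzyl ether exceeds one to two weeks. For intact cochleae, a month's delay would call for clearing in ethyl cinnamate. Here the stria is discarded with the lateral wall, so it cannot contribute light to any stack or be mistaken for a fibre. We will retain DISCO and the proposed schedule, trace the fibres with routine staining controls, and compare the turning proportions between genotypes.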